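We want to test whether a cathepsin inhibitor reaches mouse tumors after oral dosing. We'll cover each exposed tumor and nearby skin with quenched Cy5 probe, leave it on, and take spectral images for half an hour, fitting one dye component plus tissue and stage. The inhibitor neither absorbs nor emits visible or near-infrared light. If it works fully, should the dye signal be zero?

Optical interference from the drug is the obvious concern, but its spectrum rules that out. However, unspent reagent stays in your field of view, and a detector counts every substance that responds at its wavelengths. When the breakdown of S-nitrosoglutathione is followed by ultraviolet absorbance, for example, secondary products can make complete breakdown look partial.

Intact probe likewise gives off some light, so expect a residual signal even with complete inhibition. You could underrate your drug, and first-frame subtraction won't correct for liquid that moves afterwards.

The intact form can be spectrally distinct, so give it its own component. In vehicle-treated mice, measure it on skin immediately after application, and measure the activated form on tumor at peak, about 30 minutes. Subtract the corresponding autofluorescence from each. Once you have confirmed that your instrument resolves them, unmix both groups with these references and compare only the activated signal.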